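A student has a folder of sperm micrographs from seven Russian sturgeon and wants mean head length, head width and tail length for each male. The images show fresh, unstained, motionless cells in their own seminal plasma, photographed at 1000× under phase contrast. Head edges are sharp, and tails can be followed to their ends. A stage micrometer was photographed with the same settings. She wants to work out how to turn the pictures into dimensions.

Most people would calibrate the pixels and trace the cells directly, and here that is correct. We can see why by following a length from cell to image.

A structure begins with true length L. Preparation changes it by an amount d, and a portion m may be too faint to see. If each pixel represents c micrometres, its traced length in pixels is, apart from ordinary optical and tracing error,

p = (L + d − m) / c.

Rearranging gives L = cp − d + m.

The last two terms matter when Russian sturgeon smears are stained for bright field with Diff-Quik or plain eosin. Heads swell, making d positive, while brief staining leaves tails faint, making m positive. Averaging removes neither error, and that is the reason for choosing Spermac for such smears.

These cells, however, were photographed unstained in their own fluid. No dye has touched them, so there is no staining contribution to d. Their tips are visible, so m is negligible. The expression reduces to L = cp, and the usual procedure follows.

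1. Obtain c by dividing a known distance on the stage micrometer by its length in pixels.
2. Select about 30 cells per male by a consistent rule, taking those that lie in focus and do not overlap.
3. Trace the head from the acrosome tip to the start of the midpiece, and measure its greatest width at right angles to that axis. Use the same edge criterion throughout.
4. Trace the same cell's tail along its curve, including the midpiece.
5. Multiply every pixel length by c.
6. Calculate the mean and standard deviation of each dimension for each male, and report the imaging conditions and landmarks.

Her existing photographs are sufficient, and she needs neither new slides nor a swelling correction.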